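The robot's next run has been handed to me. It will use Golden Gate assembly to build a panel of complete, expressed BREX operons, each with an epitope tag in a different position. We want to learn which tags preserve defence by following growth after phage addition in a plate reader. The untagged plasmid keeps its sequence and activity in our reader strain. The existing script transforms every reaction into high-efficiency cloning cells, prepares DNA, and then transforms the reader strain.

The first transformation is the step I need to rewrite. Whichever enzymes join the DNA, a host that dislikes active BREX can leave me with inactivated operons, and a collapsing culture would then look like a bad tag position. I will have the robot deliver reactions directly to the reader strain, and use only clones sequenced around the entire plasmid. Support for this precaution is narrow and the mechanism untested, so one well gets an untagged assembly as a check. Scattered lesions there and across the panel would send me to another host before repicking.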